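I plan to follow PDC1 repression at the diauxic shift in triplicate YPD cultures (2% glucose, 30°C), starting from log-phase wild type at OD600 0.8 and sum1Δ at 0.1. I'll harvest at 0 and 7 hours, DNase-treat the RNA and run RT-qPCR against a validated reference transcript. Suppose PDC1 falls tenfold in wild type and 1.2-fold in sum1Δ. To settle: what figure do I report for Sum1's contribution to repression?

Your cultures need to have run out of glucose to be comparable, but they start eightfold apart. That is three doublings, or roughly 4.5 hours at 90 minutes per doubling.

As a rough estimate, 2% glucose is exhausted around OD600 6–10, depending on your spectrophotometer. Wild type would get there in about five to six hours, so it should be at or past the shift when you harvest. Even growing equally fast, sum1Δ would reach only about OD 2.5 by seven hours, with much of its glucose left. It needs about nine to ten hours, or longer if it lags. PDC1 stays highly expressed during fermentation, so wild type inoculated at 0.1 would probably also show almost no fall. This mismatch could explain your entire difference, and a stable reference transcript cannot correct it.

You can't report a figure for Sum1's contribution from this design. The apparent 8.3-fold difference (10/1.2) most likely reflects growth stage. Start both strains at the same OD, measure glucose in the medium, and sample each in log phase and at matched intervals after its own glucose exhaustion. The ratio of those fold repressions is the figure to report.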